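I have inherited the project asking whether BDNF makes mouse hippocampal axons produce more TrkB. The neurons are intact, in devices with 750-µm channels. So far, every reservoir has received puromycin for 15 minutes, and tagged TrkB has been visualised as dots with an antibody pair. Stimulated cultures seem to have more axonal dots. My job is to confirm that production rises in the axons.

Could those extra dots come from cell bodies? Fast transport can cover 750 µm in 15 minutes, so increased export could look just like increased local synthesis.

I'll give puromycin only to axons, keep their reservoirs lower to oppose leakage, and fix immediately. Their cell bodies must stay virtually dark. Sister devices will get the same pulse only on the somatic side, where dots confirm labelling, while axonal dots reveal crossover. I need both arrangements with and without BDNF. My claim will rest on axon-only signal above an inhibitor-pretreated background.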